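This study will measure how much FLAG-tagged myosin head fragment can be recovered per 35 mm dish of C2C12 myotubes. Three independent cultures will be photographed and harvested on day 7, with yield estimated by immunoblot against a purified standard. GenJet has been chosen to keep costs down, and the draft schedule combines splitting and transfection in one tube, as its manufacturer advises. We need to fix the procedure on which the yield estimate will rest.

Yield will be measured from myoblasts transfected while attached, at about 95% confluence, under about 400 µL of solution. The draft's suspension step can leave few visible myotubes and much weaker expression, so it risks understating what a dish can produce. Why this happens is not known.

For each dish, we will incubate 2 µg plasmid with 8 µL GenJet in 200 µL serum-free DMEM for 15 minutes at room temperature. The culture medium will be exchanged for a separate 200 µL of serum-free DMEM, and the complexes added for 20 minutes at 37 °C. We will then add 2 mL warm growth medium, wait 3.5 hours, rinse with DPBS and start daily feeding with differentiation medium containing 2% horse serum and 1 µM insulin.

The transfection volume will be logged, because omitting the separate DMEM lowers expression, probably through poor coverage. Dose and exposure will stay fixed, as doubling either brings no clear gain.

We will report each culture's yield beside its photographs and use the mean from this attached procedure to size later preparations.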